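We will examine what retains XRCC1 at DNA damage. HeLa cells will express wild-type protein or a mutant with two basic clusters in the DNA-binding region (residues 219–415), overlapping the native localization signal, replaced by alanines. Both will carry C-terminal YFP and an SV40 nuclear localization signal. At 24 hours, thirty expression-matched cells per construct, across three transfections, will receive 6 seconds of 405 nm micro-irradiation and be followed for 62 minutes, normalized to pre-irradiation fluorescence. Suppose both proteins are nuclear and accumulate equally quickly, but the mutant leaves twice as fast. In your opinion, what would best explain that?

Your two constructs share YFP, the SV40 signal, expression level and irradiation, so the question is whether anything besides DNA binding affects them unequally. YFP could hinder binding, and the basic SV40 sequence could add some affinity for DNA. However, a C-terminal tag lies more than 200 residues beyond this region, and to create a twofold difference the additions would have to act very differently on the two proteins. They might shift both residence times, but any extra positive charge would more likely compensate for the mutant's loss and narrow the gap.

Disrupting the native localization signal is a difference that would not automatically cancel. Here, though, the SV40 signal supplies import, both proteins are nuclear, and you normalize expression-matched cells to their starting fluorescence. For transport to explain the faster departure, the mutant would have to drain substantially from the nucleus within the hour, which fits poorly with its nuclear localization and would be visible in the same movies.

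The region also contains the BRCT1 domain, which binds poly(ADP-ribose), so the substitutions might disturb that interaction or the fold. Rapid XRCC1 recruitment depends strongly on poly(ADP-ribose) binding, and a substantial defect should impair accumulation. Equally fast recruitment argues against that, although it cannot exclude a subtle change in affinity.

I think the best explanation is that the basic clusters help retain XRCC1 through direct DNA binding, while being dispensable for its initial recruitment. Both proteins arrive on poly(ADP-ribose), and as that polymer turns over, the wild type holds on through DNA contacts that the mutant has lost. Your comparison supports that reading as designed. The twofold figure describes net loss from the damage site, so it need not correspond to a twofold change in DNA affinity.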